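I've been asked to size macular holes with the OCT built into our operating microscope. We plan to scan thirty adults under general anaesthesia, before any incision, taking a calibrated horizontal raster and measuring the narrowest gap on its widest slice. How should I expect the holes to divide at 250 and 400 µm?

Poor fixation is the obvious worry, but anaesthetised patients won't be glancing about. What bothers me is that the instrument chooses the direction of measurement, while the object can lie any way it likes. Parallel cuts through an oval fall short of its full length unless they happen to follow its long axis, so the errors all have one sign.

Here the cuts are raster lines and the oval is the hole's waist. I suspect we'll count too many small holes and too few large ones.

Minimum linear diameter means the narrowest gap in the widest meridian, which is off-horizontal about three times in four. Standard clinic rasters read roughly 13% low, but I can't assume that figure for this microscope. I'll add about 24 centred radial sections per eye, measure the waist in the widest, and average the radial-minus-horizontal differences. That should show our own offset. Until then, I'll treat horizontal readings as approximate lower bounds and flag those just under either cutoff.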